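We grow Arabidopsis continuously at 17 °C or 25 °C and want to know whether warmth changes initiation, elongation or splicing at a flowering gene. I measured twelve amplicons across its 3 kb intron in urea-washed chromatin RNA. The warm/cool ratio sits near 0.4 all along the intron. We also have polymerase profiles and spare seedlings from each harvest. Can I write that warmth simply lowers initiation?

That sentence could report faster splicing as reduced initiation. Your chromatin may hold excised lariats, and slow 5'-to-3' degradation would weight their signal toward the 3' end, cancelling the nascent slope. Typical long mammalian introns are unlikely to behave this way, but yours might.

1. Tile total RNA from the spare seedlings and calibrate across amplicons. Examine the cool profile first. If it rises, a rising warm/cool total RNA ratio suggests faster processing. If it declines, degradation outpaces elongation and that same ratio suggests slower processing.

2. Estimate the speed change from the fold change in termination-window/gene-body polymerase reads, assuming unchanged termination dwell time.

3. Fit both ratio profiles using S(x) = F[(L − x)/v + 1/ks + f·x/kd]. F is initiation, x position, L intron length, v elongation speed, ks processing rate and kd lariat degradation speed. Use f = 1 for total RNA and fit one chromatin value across temperatures.

4. Retention has little direct support, so predict chromatin from total RNA alone with f = 0, and look for a predicted decline your data lack.

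Keep your sentence only if both ratios are flat and the fit agrees.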